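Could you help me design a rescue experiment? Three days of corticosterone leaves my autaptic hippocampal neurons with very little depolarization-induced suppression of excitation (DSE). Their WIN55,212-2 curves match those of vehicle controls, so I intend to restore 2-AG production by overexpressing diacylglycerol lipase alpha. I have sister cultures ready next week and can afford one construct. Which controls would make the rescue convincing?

Spend next week's cultures checking that production is the right thing to rescue. WIN is efficacious enough to give a normal curve, EC50 included, through CB1 signaling too weak to support DSE. Spare receptors are the likely explanation.

In both groups, collect curves for 2-AG at about 0.1–10 µM and THC at 0.01–1 µM. Added 2-AG needs no synthesis, while THC, a partial agonist, has little reserve to draw on. Evoke currents every ten seconds, since faster stimulation blunts THC's effect. Express inhibition as a percentage of baseline, then compare fitted EC50s and maxima.

If both match controls, order the lipase construct and compare it with empty vector, with and without corticosterone. If both are weaker, redirect the rescue toward CB1 function. In that case, also retest submaximal 2-AG with 1 µM JZL184, which should prolong control DSE. A deficit that survives argues against accelerated breakdown.

Not every lab finds this split between agonists, so let your own curves decide the purchase.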